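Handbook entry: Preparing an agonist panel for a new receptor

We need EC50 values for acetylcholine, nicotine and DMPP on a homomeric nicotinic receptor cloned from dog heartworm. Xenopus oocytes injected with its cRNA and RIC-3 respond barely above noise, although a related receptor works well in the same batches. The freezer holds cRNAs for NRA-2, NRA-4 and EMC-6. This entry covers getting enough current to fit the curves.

1. Test receptor plus RIC-3 against that baseline with NRA-2, NRA-4 or EMC-6 added separately. Helpers that work individually can suppress current when pooled, so injecting everything could hide a usable condition.
2. Use 12.5 ng of each cRNA in 50 nL. Include the working relative to check oocyte quality.
3. Record 12 to 15 oocytes per group with 100 µM acetylcholine. Compare within days and continue through day three, because weak expression builds slowly.
4. Confirm the winner in another batch, since the evidence for ranking helpers is thin. Keep a second helper only if it beats the best single addition. Try pairs if all singles fail, matching total RNA with unrelated cRNA to control for overload.
5. If curves remain out of reach, substitute the relative's large intracellular loop and screen again, as this can raise current severalfold.
6. Run the agonist panel with the winning mix. Report any chimera EC50 as approximate, because the swap may shift it about twofold. Gauge that effect by comparing the reciprocal chimera with the working parent.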